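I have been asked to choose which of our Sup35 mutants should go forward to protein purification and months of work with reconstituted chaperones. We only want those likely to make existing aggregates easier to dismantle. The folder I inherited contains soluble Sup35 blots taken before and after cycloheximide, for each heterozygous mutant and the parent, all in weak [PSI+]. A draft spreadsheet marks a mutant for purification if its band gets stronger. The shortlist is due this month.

My shortlist depends on what that band would do without a mutant. Stopping translation removes the supply of monomer, but aggregates go on capturing it, so in a weak variant I expect the parent's band to fade. A mutant with a steady band could be releasing enough to cancel that entire loss. The spreadsheet would discard exactly the sort of candidate we want.

First I will calculate R = soluble after / soluble before from the existing blots and compare each mutant with the parent, rather than with 1. That is only provisional, because a protein that simply fails to join aggregates could also stay level, and purifying it would waste months.

To separate those explanations, I need a new run. I will confirm that the strains share the variant and have matched total expression, then grow at least five log-phase cultures each. I will sample them, split them into cycloheximide with or without 3 mM guanidine hydrochloride to inhibit Hsp104, and sample again at about 100 minutes, adjusted from a parent pilot.

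I will measure soluble protein by gel entry after 2% SDS at 53°C, and total protein after boiling. On semi-denaturing agarose gels, I should see polymers shrink with cycloheximide and be larger with guanidine.

A mutant makes my list if two differences hold statistically: its R exceeds the parent's in cycloheximide alone, and guanidine lowers its R, bringing the decline back. That return tells me its soluble protein can still be captured. The parent with guanidine will show me the drug's general effect.

I will not demand curing or a color change, and I will retry negatives at a higher mutant-to-wild-type ratio before dropping them. This signature rests on one mutant and a kinetic model, and it gives neither release rates nor net clearance. I will therefore present the list as candidates for the purified system to test directly.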